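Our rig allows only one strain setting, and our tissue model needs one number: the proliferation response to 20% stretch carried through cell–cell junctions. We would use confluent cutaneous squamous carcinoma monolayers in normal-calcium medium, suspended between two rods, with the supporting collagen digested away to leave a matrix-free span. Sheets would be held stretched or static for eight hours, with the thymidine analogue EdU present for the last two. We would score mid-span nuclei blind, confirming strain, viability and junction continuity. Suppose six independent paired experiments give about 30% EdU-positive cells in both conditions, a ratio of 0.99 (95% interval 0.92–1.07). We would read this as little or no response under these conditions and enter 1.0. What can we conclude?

Entering 1.0 requires that the stretch reached the scored cells through their junctions, that the assay could register a change, and that the number is used for the conditions measured.

The load path is well established. In an ordinary stretched culture, cells are also pulled through their matrix adhesions, but here the collagen is gone and a continuous span can transmit force only from cell to cell. Scoring at mid-span avoids the attachments at the rods, while the strain, viability and continuity checks exclude slippage, death and tearing. Tension will probably relax during the hold as the cells remodel. That would matter if the model required a constant stress, but its input is 20% stretch, and relaxation is part of how a sheet responds to that stretch. Likewise, any resting tension in the static sheets belongs to the proper baseline.

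A more serious possibility is that the cells had no room to respond. A labelled fraction of 30% shows that losing the matrix has not arrested them, and it is far from saturating the count. Carcinoma cells may already be cycling near their own limit, leaving few quiescent cells for stretch to recruit. If so, that would explain the absence of a response in this material without making it an artefact. It would prevent extrapolation to normal epidermis, which the proposed reading does not attempt.

Timing also sets a boundary. EdU during hours six to eight reports cells in S phase at that point. Because S phase lasts several hours, an appreciable change in entry during the preceding hours should still be visible. A response beginning much later would be missed, but the conclusion is confined to this eight-hour exposure. Similarly, one strain setting cannot provide a response curve, yet it is the very setting the model needs.

Finally, the result is more informative than a mere failure to reach significance. Six independent pairs, scored blind, give an interval from an 8% decrease to a 7% increase, equivalent to roughly 28–32% labelled cells against a 30% baseline.

These data would support little or no proliferative response, measured by S-phase labelling, to eight hours of junction-borne 20% stretch in these sheets. The authors should enter 1.0 as planned.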